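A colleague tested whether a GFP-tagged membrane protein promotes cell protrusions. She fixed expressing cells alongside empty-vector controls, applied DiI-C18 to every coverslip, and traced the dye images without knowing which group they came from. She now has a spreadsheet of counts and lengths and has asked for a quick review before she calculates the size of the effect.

Blinding cannot recover unstained structures. DiI may incompletely fill the narrow tubules a membrane protein induces, making protrusions seem fewer and shorter chiefly in her expressing cells. Evidence for this is limited, so she should compare her DiI and GFP tracings. For the final measurement, she should trace GFP against a GFP-tagged, non-tubulating surface membrane control, or use red constructs with NBD-C6-sphingomyelin for better tip labeling. She should also compare tag-channel counts and lengths live and fixed in both groups. Fixation can destroy or shorten protrusions, so a fall in either means measuring live.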